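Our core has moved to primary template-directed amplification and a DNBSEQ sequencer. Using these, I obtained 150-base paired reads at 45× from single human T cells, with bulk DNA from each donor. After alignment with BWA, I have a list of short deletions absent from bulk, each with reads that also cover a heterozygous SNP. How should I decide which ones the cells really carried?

Require two deletion reads, tolerate one reference-looking read on their haplotype, and allow no deletion reads on the other. Your platform still depends on short-read alignment, which disguises some junction reads as reference, so demanding complete agreement discards many real events.

Then control false calls cell by cell. Fit candidates with support c, per position with c phaseable reads, to k1 + k2·exp(−k3(c−2)), keeping parameters nonnegative. Use the lowest support cutoff where the decaying term contributes under 10% of the retained summed rate. Because your chemistry differs, check germline deletion recovery with zero versus one exception.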